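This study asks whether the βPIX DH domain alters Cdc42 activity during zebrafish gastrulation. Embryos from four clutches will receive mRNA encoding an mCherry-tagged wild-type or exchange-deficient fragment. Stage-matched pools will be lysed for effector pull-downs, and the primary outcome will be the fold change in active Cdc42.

Siblings expressing mCherry alone will provide the reference. Within each clutch, we will divide each fragment's bound-to-total Cdc42 ratio by theirs. Normalizing to the mutant could cancel a real effect, since DH domains bind inhibitory myosin II and an inactive one may free endogenous GEFs by competition. Comparable increases at equal expression will be provisionally classed as noncatalytic, prompting measurement of myosin recovered per unit of endogenous βPIX. Support for this mechanism is inconsistent across labs, so the analyst must check that it applies in embryos.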